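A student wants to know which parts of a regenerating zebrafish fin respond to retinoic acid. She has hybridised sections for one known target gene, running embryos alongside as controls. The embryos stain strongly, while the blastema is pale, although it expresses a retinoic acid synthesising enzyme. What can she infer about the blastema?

Stain reflects transcript, so as a rough sketch, stain = detection efficiency × (baseline + local responsiveness × signalling). The embryos establish detection, leaving responsiveness in the blastema unknown. Pallor could therefore mean little signalling or an unresponsive gene. The latter occurs in the late chick tailbud, where RARβ, with its DR5 response element, misses activity that Crabp2, with DR1/DR2 elements, reveals.

Blocking signalling removes the second term in the bracket, exposing its contribution. She should therefore probe targets with different elements in antagonist-treated and vehicle-treated fins, develop them together, and map with those whose blastema staining falls.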